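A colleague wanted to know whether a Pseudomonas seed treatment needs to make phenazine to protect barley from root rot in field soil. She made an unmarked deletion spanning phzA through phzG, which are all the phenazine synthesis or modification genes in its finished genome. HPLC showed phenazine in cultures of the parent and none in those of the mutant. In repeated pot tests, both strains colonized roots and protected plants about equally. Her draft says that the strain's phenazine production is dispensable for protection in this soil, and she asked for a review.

Her reading is sound. Persistent protection can mislead when a mutant lacks only an early enzyme, or an activator of the pathway. Such a strain may make nothing in a flask while retaining later enzymes that finish an intermediate supplied by roots or other microbes. That situation calls for a downstream deletion in the same background and a feeding test.

Her deletion, however, removes the whole pathway, including its later steps, and the genome carries no second copy. An intermediate arriving from the soil would find no pathway enzymes waiting for it. There is no further downstream gene to delete and no reason to ask for precursor feeding. The ordinary checks for a knockout comparison are enough.

1. Confirm from the sequencing records that the deletion has the intended boundaries and that the stock used on the seeds was the verified one.
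2. State the HPLC detection limit, and show the parent and an authentic standard beside the mutant.
3. Show that untreated plants developed enough disease for a loss of protection to be visible.
4. Present the inoculum and root counts, so that readers can see that the strains were compared at similar populations.
5. Estimate the difference in protection with a confidence interval, treating pots as the experimental units and accounting for separate runs. Check that the interval excludes a loss large enough to matter, because a nonsignificant difference alone does not establish similarity.

Provided these are in order, she should keep the conclusion as written. It properly concerns this strain's own production under the conditions tested, and it leaves room for phenazine to matter in another soil or on another crop. She can go on to examine other explanations for the protection.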